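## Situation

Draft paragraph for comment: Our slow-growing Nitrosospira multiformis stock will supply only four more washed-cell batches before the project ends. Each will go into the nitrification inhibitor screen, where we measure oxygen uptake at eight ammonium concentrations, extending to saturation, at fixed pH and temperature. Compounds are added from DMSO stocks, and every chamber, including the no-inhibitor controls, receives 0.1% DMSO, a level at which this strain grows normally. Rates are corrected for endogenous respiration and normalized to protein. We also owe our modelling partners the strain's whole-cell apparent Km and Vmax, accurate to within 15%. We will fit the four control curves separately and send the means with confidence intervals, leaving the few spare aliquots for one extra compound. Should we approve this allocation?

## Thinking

Reusing the control curves is attractive because cells are scarce, but it works only if those curves describe the strain's uninhibited kinetics. Fixed pH and temperature keep the ammonia fraction constant, the concentrations reach saturation, and endogenous respiration is subtracted. Fitting four batches separately also gives a fair measure of batch variation. None of those features calls for a change.

The remaining question is whether a vehicle control can stand in for untreated cells. At 0.1%, DMSO is about 14 mM, whereas half-saturation in these organisms generally occurs at micromolar to tens of micromolar free ammonia. Ammonia monooxygenase is known to be promiscuous, interacting with many small organic molecules, including sulfur compounds. At such an excess, even weak interference by DMSO could matter. This is a plausible risk, and it has not been demonstrated here for this strain.

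Normal growth appears to answer the concern, but growth medium usually contains abundant ammonium. A competitive inhibitor would be largely outcompeted there while still raising the apparent Km measured at low substrate. An inhibition constant as weak as 70 mM would raise Km by about 20%, already beyond the promised accuracy. Reaching saturation would protect Vmax against that kind of inhibition but would not protect Km.

Having DMSO in every chamber makes the screen a fair comparison between compounds and vehicle. It cannot, however, reveal a bias shared by all the curves. Four batches could agree closely and give narrow confidence intervals around the wrong value, and once the last batch is used there will be no way to check.

The allocation should therefore not be approved as drafted. Keep the screen, but give up the extra compound and use the spare aliquots for DMSO-free curves paired with the vehicle controls, starting with the first batch and covering low ammonium as well as saturation. If the pairs agree well within the 15% tolerance, the vehicle curves can support the estimates. Otherwise, send the modellers the solvent-free values with their own uncertainty.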